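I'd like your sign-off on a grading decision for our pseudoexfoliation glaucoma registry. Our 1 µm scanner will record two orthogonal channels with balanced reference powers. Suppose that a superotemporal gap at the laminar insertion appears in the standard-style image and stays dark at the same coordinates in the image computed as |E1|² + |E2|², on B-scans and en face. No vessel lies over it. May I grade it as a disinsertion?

Yes. The time to worry is when a gap has been seen only with polarization-dependent detection, which can miss returning light and paint a false band beside the lamina. Your summed-intensity image is polarization-independent, so that band would have filled in. The gap persists at matched coordinates and has no vessel to shadow it, making it a probable structural defect.

No further scan is needed. Save the paired images, measure the gap's width and clock-hour extent as you normally do, and enter it in the registry as a laminar disinsertion.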